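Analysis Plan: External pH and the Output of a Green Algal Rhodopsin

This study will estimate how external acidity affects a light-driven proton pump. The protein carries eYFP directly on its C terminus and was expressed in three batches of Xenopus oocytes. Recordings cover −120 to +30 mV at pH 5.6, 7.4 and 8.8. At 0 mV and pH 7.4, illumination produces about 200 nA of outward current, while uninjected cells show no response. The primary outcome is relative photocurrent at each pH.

A tag joined directly to a rhodopsin's C terminus can abolish its photocurrent. A silent fusion would therefore require retesting, both untagged and with an N-terminal leader plus the Kir2.1 trafficking signal ahead of the tag. This fusion already delivers about 200 nA, so no redesign is needed and the existing recordings will be analyzed. We will subtract dark current, normalize each oocyte to its response at 0 mV and pH 7.4, and compare current–voltage curves across pH, accounting for batch and repeated measurements.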